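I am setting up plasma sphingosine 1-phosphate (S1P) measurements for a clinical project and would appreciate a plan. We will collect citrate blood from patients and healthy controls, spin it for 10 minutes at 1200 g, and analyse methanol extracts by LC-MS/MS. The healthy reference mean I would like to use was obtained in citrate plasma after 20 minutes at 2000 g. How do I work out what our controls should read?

Begin with platelet counts, because they decide which way to adjust. It is natural to assume that less spinning means more S1P, but the relationship can turn around. S1P drops steeply as platelets are cleared, then can climb a little when citrate blood gets 20 minutes at 2000 g or above. Leakage from packed red cells is one possible explanation. Not every lab sees this pattern, so the plan includes your own test.

1. Spin immediately at your fixed setting and count the platelets left. Obtain counts for the reference preparation too. Some labs retain many platelets at settings that work elsewhere, and nobody knows why.
2. Where counts stay high, give the separated plasma 10 minutes at 15,000 g before freezing it.
3. Make a provisional prediction. Platelet-rich plasma should read far above the reference. If both preparations are confirmed platelet-poor, expect yours to read somewhat below it. Only then is multiplying by 0.9 a reasonable guess.
4. Replace that guess with a measurement. Divide each healthy donor's fresh blood between the protocols and take ln(yours/reference) for each pair. Find the mean and its confidence limits, exponentiate all three, and multiply the reference mean by the resulting factor. Verify it separately for patients with abnormal blood counts.
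5. Make sure both datasets use the same correction for citrate dilution, nominally 10%.
6. Use co-eluting deuterated S1P as the internal standard, since C17-S1P can experience different ion suppression. Make calibrators in fatty-acid-free albumin, as those in pure methanol can read low.
7. If you can, measure apolipoprotein M. Its Spearman correlation with S1P should be near 0.6 in controls, and high S1P with poor correlation suggests platelets or clotting. Sepsis or kidney disease can weaken it without contamination. This check will not reveal a hard-spin bias.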